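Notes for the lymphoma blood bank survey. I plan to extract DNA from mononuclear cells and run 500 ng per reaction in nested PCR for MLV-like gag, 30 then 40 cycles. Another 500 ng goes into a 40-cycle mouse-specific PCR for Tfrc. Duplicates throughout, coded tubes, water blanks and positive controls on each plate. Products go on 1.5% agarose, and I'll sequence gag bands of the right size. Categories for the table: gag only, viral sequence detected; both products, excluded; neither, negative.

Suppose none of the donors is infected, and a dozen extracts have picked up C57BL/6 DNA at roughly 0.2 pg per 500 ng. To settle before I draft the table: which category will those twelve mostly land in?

The exclusion rule only works if the Tfrc assay detects any amount of mouse DNA that can give a gag band, so I need to compare template numbers. A haploid mouse genome weighs roughly 3 pg, making 0.2 pg about 0.07 genomes. Tfrc is single-copy, so only about 7% of reactions, or 13% of duplicate pairs, will contain it at all. Extra cycles cannot help with that.

C57BL/6 carries dozens of endogenous MLV-related proviruses per haploid genome. Depending on primer matches, that gives roughly two to four gag templates per reaction, which nested PCR should usually detect. Water blanks will stay clean because the contamination is in the extracts, and sequencing will return authentic MLV-like gag.

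I'll replace Tfrc with a PCR for mouse IAP elements, whose roughly thousand copies per genome would supply tens of templates per reaction. As the plan stands, about one or two of the twelve would be excluded, and roughly ten would land falsely in "gag only, viral sequence detected."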